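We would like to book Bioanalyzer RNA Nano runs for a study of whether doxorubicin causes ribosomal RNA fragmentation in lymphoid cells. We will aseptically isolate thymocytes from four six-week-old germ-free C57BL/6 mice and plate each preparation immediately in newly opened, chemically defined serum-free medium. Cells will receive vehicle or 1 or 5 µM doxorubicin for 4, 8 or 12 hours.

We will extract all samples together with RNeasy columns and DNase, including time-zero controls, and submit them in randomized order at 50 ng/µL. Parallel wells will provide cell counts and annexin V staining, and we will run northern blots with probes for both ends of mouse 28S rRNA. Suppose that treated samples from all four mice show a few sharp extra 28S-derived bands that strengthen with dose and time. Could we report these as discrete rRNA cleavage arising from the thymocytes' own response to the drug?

Sharp bands that hybridize to 28S probes suggest cutting at preferred sites, so my main question is whose nuclease made the cuts, and when. In a cultured line I would worry about mycoplasma, which can contribute both nucleases and extra rRNA peaks. Here the cells come aseptically from germ-free mice and spend at most 12 hours in fresh, defined medium. That leaves no credible microbial source, and there is no serum to supply RNases.

I next consider damage during extraction or electrophoresis. The lysis buffer rapidly inactivates nucleases, all samples are extracted together, and loading is equal and randomized. Handling damage would have little reason to follow both dose and time in four animals while sparing the time-zero controls. DNase deals with apoptotic DNA fragments, and the northern blots establish independently of the Bioanalyzer that the bands come from 28S.

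Thymocytes do die spontaneously in culture, especially without serum, so I would expect some cleavage in the later vehicle samples. But each treated sample has a vehicle control of the same age, and an increase with dose above that background is attributable to the drug. The counts and annexin V staining will show how closely it follows cell loss and death. If the cleavage accompanies apoptosis, it is still the cells' own response, and the proposed wording does not claim a particular nuclease or a separate pathway. Direct chemical damage by doxorubicin seems a poor alternative, since I would expect it to scatter breaks rather than produce a few sharp products.

So yes, given that result, I would be confident reporting discrete 28S rRNA cleavage arising from the thymocytes' response to doxorubicin. I would book the runs as planned.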